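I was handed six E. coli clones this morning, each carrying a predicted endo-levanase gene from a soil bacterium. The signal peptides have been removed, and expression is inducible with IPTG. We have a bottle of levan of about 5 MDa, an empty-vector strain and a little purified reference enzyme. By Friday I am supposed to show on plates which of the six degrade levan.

My first instinct is to spot the six and keep whichever ones clear the agar. That could lose the best clone. Levan agar can turn cloudier when the polymer is only partly cut, and E. coli full of active enzyme may show nothing but a broad milky halo. Clearing probably takes more complete digestion. My score sheet therefore needs a turbid column and a clear column, and a mark in either makes a candidate.

I'll dialyse the levan to remove small sugars and pour it at 5 g/L in LB agar with 0.5 mM IPTG. Each overnight culture, including the empty vector, gets a 5 µL spot. I'll add about 20 µg of reference enzyme in 5 µL and leave the plate overnight at room temperature. The reference may give a clear middle with a cloudy rim, but I mustn't require the clones to match it.

Then I need to see what is in the agar. I'll punch plugs from beneath the cells, each zone, its border and a distant patch, and melt them at 100°C. I'll load 0.5 µL portions on a silica thin-layer plate next to levan, fructose, sucrose, 1-kestose and nystose. The plate runs twice in the fume hood in chloroform, methanol and water, 90:65:15 by volume. To stain it, I'll dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid and give it 10 minutes at 120°C.

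Uncut levan won't leave the origin. I'll take a ladder as support for endo activity, provided the distant and empty-vector lanes have none. Fructose by itself would suggest an exo enzyme, though long endo-digestion also builds up fructose and disaccharide, so I'd follow that clone over time in liquid.

These appearances are established for just one enzyme and one levan, so this first plate is my pilot. Any ranking will come from initial reducing-sugar release.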